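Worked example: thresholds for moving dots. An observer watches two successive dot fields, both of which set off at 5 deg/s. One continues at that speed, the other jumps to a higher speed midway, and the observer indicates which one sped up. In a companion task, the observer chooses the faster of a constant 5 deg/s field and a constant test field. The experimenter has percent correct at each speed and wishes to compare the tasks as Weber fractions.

First check where the jump begins. When it straddles the comparison speed symmetrically, the intervals' final speeds differ by just half the jump, and quoting all of it makes an equally sensitive observer seem about 1.4 to 2 times worse.

Here both fields begin at 5 deg/s. The jump therefore equals the difference between final speeds, and the starting speed is the standard. The usual calculation is correct. Fit both psychometric functions, read them at the same percent correct, and compare the threshold jump divided by 5 with the threshold test increment divided by 5.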